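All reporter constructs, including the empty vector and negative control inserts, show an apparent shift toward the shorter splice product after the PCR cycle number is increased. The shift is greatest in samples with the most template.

This is almost certainly PCR bias, since it affects the controls and grows with both cycle number and template. As reactions approach plateau, reagents become limiting and products reanneal, favouring the shorter amplicon. Samples with the most template get there first.

To confirm it, take one cDNA with both products and run it neat, at 1:10 and at 1:100, sampling at 18, 21, 24, 27 and 30 cycles. Choose conditions where yield is still rising exponentially and the ratio holds steady, often around 20 to 25 cycles for a transfected reporter. Then rerun all samples with similar reporter input. If the bands are faint, use a fluorescent primer or capillary detection rather than more cycles.

Heteroduplexes can also contribute, because they form late and distort band quantification, often appearing as an extra slow band. A denaturing gel resolves them. If the bias persists at low cycle numbers, lengthen the extension time in case the long product isn't being completed.

A known equimolar mix of the two products, diluted to sample levels, will show any remaining bias. With intercalating dyes, divide each band's intensity by its length before calculating inclusion. If no stable window exists, use junction-specific qPCR or digital PCR.

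The existing cDNA is fine to reuse, but the high-cycle ratios should be remeasured, as differences in expression could masquerade as splicing effects.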